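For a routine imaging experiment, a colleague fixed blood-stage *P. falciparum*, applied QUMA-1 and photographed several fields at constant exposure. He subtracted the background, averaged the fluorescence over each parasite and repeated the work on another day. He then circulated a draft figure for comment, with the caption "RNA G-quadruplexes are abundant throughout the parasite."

The imaging is careful, but the caption assumes that a dye selective for RNA in human cells stays selective in parasites. It appears not to. In fixed *P. falciparum*, DNase removes much of the signal, which is prominent in nuclei, and RNase removes only part. Averaging over the parasite thus credits RNA with fluorescence from DNA. With only scant, qualitative evidence available, he cannot simply subtract a standard percentage.

He should repeat the experiment on permeabilised, stage-matched slides, adding a one-hour incubation at 37°C before 1 µM QUMA-1 and DAPI. The essential comparison is between DNase at approximately 0.12 U/µl, RNases A and T1, and enzyme-free buffer. Loss of DAPI will confirm DNA digestion, a double digest will expose residual staining, and an unstained slide will set the floor. The ratio (buffer-only − digested)/(buffer-only − unstained) then approximates each enzyme's effect. Signal qualifies as candidate RNA quadruplexes only if it yields to RNase and withstands DNase.

Meanwhile, the abundance claim should go, and the caption should read, "Parasites show QUMA-1 fluorescence, which probably includes substantial DNA signal."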